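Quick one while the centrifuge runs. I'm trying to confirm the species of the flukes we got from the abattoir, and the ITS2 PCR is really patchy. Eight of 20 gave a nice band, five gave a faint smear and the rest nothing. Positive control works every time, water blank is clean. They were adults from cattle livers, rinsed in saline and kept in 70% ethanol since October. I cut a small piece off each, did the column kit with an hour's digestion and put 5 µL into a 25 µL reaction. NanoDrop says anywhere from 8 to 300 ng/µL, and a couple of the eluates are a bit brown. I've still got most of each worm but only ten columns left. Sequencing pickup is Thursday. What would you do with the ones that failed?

I'd dilute the failed extracts and rerun them before using any columns. Inhibition is my best bet, since 5 µL is a lot of eluate and the brown colour suggests carryover of blood pigment from the gut. At 300 ng/µL you're also adding 1.5 µg of nucleic acid, enough to cause smears or failure.

Today, run all twelve at 1:10 and 1:100, using 2 µL per reaction and about 35 cycles. Add BSA at 0.4 µg/µL if you have it. For each sample, also run your positive control spiked with 5 µL of neat eluate.

- If a dilution gives a clean band, send that product for sequencing.
- If the spiked control fails and neither dilution works, inhibition is still likely, so re-extract from cleaner tissue.
- If the spiked control works but the sample doesn't, suspect too little or degraded DNA, perhaps from leftover ethanol or incomplete digestion.

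For re-extraction, take about 10 mg from the edge of the worm, avoiding the dark gut and uterus. Soak out the ethanol in PBS, blot, mince and digest overnight at 56 °C. Add an extra wash and a dry spin, then elute in 50 µL.

Start any digests tonight if time is tight, and only put them on columns if dilution fails. Send the eight good products on Thursday regardless.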